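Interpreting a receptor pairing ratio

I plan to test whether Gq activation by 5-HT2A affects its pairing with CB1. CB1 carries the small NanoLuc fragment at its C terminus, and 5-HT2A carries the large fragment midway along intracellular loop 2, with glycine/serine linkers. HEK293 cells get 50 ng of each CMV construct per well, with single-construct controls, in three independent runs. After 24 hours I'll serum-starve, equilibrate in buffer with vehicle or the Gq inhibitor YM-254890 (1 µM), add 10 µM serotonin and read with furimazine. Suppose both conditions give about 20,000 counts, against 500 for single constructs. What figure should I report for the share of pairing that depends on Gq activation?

The large fragment sits in intracellular loop 2, which 5-HT2A uses to engage Gq. Tail tags are often tolerated, but roughly 18 kDa inserted into this loop will very probably cripple coupling, even with flexible linkers. YM-254890 would then have almost no receptor-driven Gq activation to block, so equal counts are expected whether or not Gq normally affects pairing. The 40-fold signal over background shows only that the fragments meet.

Report no figure, since the calculated 0% would mislead. Move the fragment to the C terminus, confirm that serotonin gives a YM-254890-sensitive calcium or IP1 response comparable to the untagged receptor's, and repeat the comparison.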